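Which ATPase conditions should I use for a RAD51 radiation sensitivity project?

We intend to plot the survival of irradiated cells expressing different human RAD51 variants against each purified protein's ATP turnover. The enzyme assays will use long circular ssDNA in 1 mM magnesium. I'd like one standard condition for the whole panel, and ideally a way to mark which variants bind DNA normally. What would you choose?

Wild-type RAD51's ATPase rate rises and then falls as this kind of DNA increases. In excess DNA, at least one variant keeps pace with wild type despite otherwise having nearly twofold lower turnover. Saturating with DNA could therefore flatten your plot.

Standardize on 3 nucleotides per protomer, meaning 6 μM nucleotides for 2 μM protein. Titrate ATP, fit Vmax and divide by protein concentration.

Plot those values, and mark a variant as binding normally only after a direct assay such as a gel shift, even if its DNA optimum matches wild type's.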